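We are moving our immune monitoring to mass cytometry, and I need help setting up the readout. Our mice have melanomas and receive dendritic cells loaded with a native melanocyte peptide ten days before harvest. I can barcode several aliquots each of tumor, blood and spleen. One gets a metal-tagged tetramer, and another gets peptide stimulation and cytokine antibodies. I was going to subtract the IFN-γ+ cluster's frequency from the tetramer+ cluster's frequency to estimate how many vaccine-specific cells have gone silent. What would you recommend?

That subtraction could give you a negative number even in a badly impaired infiltrate. A metal-tagged tetramer still needs adequate receptor density and affinity to stay bound. Recently primed, self-reactive T cells in tumors may lack either, yet make some IFN-γ after hours with peptide. The tetramer cluster therefore need not contain all responders.

1. Perfuse before harvest, and stain unstimulated aliquots with tetramer. Give the paired aliquots about 1 µg/mL peptide for five hours, with anti-CD107a present and brefeldin A added after one hour.
2. Keep CD3-dim and CD8-dim events when selecting cells for clustering.
3. Subtract backgrounds and display both frequencies. Divide tetramer by IFN-γ. A result under one in tumor but close to one in blood points to tetramer undercounting.
4. Look for impairment within IFN-γ+ cells, comparing cytokine signal per cell, TNF-α and CD107a with spleen.
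5. Barcode a tenfold peptide series and normalize to each sample's top dose, checking that it plateaus. Depressed intermediate responses show reduced avidity.

The mechanism is inferred from limited evidence. Digest some spleen like tumor to see whether processing alone creates a gap.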